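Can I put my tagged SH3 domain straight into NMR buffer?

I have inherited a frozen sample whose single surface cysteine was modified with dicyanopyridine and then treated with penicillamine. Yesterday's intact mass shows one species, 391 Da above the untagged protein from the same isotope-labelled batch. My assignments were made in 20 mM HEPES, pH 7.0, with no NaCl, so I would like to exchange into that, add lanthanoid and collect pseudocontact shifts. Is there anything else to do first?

Yes, you can exchange it directly and titrate as you normally would.

Salt-free buffer is a problem while the tag is still being assembled. Free cysteine and penicillamine add slowly to the protein-bound nitriles, so that stage uses 300 mM NaCl and 0.5 M aminothiol. A sample at +127 or +259 Da would still need that treatment. Yours is at +391 Da, which is 127 for dicyanopyridine plus two penicillamine additions of 132 each. Both nitriles have already reacted, leaving nothing for salt or extra penicillamine to accelerate.

Here is how to proceed.

1. Exchange into your HEPES buffer with a desalting column or centrifugal concentrator. Be thorough enough to remove leftover small molecules that might bind metal.
2. Read the absorbance at 280 nm against that buffer. For a 1 cm path, the molar concentration is A280 divided by the sum of the protein's extinction coefficient and 5400 M⁻¹ cm⁻¹. That extra term accounts for the penicillamine-derived tag. Leaving it out inflates the apparent protein concentration and leads you to add too much metal.
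3. Divide the protein into two matched samples, one for a paramagnetic ion such as thulium and one for a diamagnetic reference such as yttrium.
4. Add each metal in small portions, stopping at around 0.6 ions per tag. For 100 µM tagged protein, that means about 60 µM metal. Going much higher risks broad lines and precipitation.
5. Record both spectra at the same temperature and pH, then subtract the diamagnetic chemical shifts from the paramagnetic ones.

You may see peaks from metal-free protein alongside the shifted peaks. That is expected when there is less metal than tag, and it gives you no reason to repeat the tagging chemistry.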